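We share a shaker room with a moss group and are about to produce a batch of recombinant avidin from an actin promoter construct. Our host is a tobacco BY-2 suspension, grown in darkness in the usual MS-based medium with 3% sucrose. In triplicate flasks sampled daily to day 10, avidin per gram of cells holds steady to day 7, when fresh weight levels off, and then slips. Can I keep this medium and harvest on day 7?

Curves like yours arise when cells turn the sucrose in their medium into biomass, making a constitutively expressed protein as they grow. Total product rises with cell mass, then levels off or falls as the culture enters stationary phase.

Sugar does become a concern in illuminated Physcomitrella expressing a protein from the actin5 promoter. That moss feeds itself by photosynthesis, and 1% glucose or sucrose can deprive it of most of its product over two to three weeks. Your cells are BY-2, which are non-photosynthetic. Sucrose is their source of carbon and energy, and removing it would simply stop growth.

Go ahead with your standard medium, including the 3% sucrose. For each flask and day, multiply avidin per gram by harvested fresh weight, then average the replicates. From your description, that total peaks on day 7, so harvest then. Keep the inoculum, fill volume, temperature and shaking speed the same for the production batch, and assay a sample of the harvested cells before you start purification.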